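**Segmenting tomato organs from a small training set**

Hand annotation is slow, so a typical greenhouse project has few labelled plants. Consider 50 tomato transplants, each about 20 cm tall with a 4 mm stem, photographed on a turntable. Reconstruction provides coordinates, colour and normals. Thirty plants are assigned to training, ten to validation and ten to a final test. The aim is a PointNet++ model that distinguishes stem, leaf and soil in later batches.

Intuition says that coordinate jitter should stay below stem thickness. Such noise may achieve little. A standard deviation of 4-11% of height, here 8-22 mm, wrecks the visible organs yet can raise stem F1 by about 15 points in a badly overfitted model. The network probably turns from memorised positions to other features.

Bring each plant to unit height and obtain normals from the clean geometry. Add new, independent Gaussian noise to each training coordinate on every load, with clipping disabled. Do not alter colours, normals, labels or evaluation clouds.

Search σ = 0, 0.02, 0.04, 0.08 and 0.12, extending the series until validation stem F1, averaged over seeds, levels off. Select from that level region regardless of appearance. Verify that held-out loss no longer rises, and then score the test plants.

Fresh point subsampling and rotation about the vertical also deserve testing, although their gains may overlap with that of jitter. Evidence for heavy jitter is limited, and it may harm models given only coordinates or recomputed normals, so always retain small candidates.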